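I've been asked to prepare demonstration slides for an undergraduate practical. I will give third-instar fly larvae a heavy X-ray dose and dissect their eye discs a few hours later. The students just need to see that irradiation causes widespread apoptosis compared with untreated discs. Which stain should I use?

The usual first choice is cleaved Caspase-3. Would it miss anything I need? It can overlook natural death ahead of the furrow. If that were my subject, I'd check cleaved Dcp-1 in our controls, since it can look more revealing, though not in every lab's hands.

But these slides only have to show massive induced death, which Caspase-3 labels clearly. Faint untreated discs won't undermine that. I'll stain both groups together with anti-cleaved Caspase-3 at 1:500 and have the students view them at matching settings.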